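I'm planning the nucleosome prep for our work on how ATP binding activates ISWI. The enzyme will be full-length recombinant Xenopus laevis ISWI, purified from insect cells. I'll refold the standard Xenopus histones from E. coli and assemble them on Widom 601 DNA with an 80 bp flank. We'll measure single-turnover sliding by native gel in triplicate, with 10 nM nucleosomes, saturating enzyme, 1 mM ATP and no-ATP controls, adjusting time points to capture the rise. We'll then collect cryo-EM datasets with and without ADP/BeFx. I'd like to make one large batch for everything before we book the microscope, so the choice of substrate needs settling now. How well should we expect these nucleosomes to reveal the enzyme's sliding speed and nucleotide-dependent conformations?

Unmodified histones suit this question, because ISWI relies on the basic patch of the H4 tail and the H2A/H2B acidic patch to relieve its autoinhibition. Your bacterial histones supply both, without acetylation that could dampen the response. The 80 bp flank gives the DNA-binding domain ample room, and movement from the end toward the center should produce a clear gel shift. The 601 sequence may slide more slowly than weaker positioning sequences, so the rate will be specific to this substrate, but your adjustable time points cover that.

A reconstitution can also contain hexasomes, free DNA and particles that are already off position. These matter more than usual with one shared batch, since the gel reports on everything that stays intact, while the maps will come from the minority of particles that withstand freezing and classify well. Free DNA is unlikely to compete meaningfully with saturating enzyme, and the no-ATP lanes will expose spontaneous movement or dissociation at 10 nM. Hexasomes could add a slow phase or overlap a product band, but they are usually visible in the starting material and can be separated.

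Inactive enzyme is a smaller worry under single-turnover conditions, although molecules that bind without sliding could lower the apparent rate. Nothing about full-length protein from insect cells makes me expect much of that.

I am less sure how much the structures will show. ADP/BeFx should favor a closed motor at superhelical location 2, whereas the nucleotide-free enzyme may be more mobile or fall off during freezing. Its best map could therefore represent an unusually stable subset, and particle counts would be a poor guide to populations in solution. The regulatory segments and flank-binding domain may also be blurred. Those limits come mainly from the enzyme and the grids, and a different nucleosome is unlikely to remove them.

I am fairly confident you will get a clean sliding rate, and moderately confident you will resolve a nucleotide-dependent change in the motor. Go ahead and make the single batch as designed.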